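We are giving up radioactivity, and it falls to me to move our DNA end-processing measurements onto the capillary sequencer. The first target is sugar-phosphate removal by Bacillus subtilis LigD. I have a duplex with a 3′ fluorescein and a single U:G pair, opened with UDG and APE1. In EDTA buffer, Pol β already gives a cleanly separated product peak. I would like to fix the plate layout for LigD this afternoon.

Changing the detector leaves the same one-base gap in the DNA. Unlike Pol β, LigD must have that gap filled before dRP release becomes detectable, so copying the EDTA conditions could make active protein look dead. My wells will contain 0.6 mM MnCl₂ without excess chelator, plus 10 µM dCTP or CTP to pair with the G. Nucleotide-free wells will show the dependence. After borohydride reduction, I will count adenylated and ligated peaks with the 5′-phosphate product, correcting against blanks. I must also titrate enzyme around 60 nM, since that starting point comes from radiolabelled DNA.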